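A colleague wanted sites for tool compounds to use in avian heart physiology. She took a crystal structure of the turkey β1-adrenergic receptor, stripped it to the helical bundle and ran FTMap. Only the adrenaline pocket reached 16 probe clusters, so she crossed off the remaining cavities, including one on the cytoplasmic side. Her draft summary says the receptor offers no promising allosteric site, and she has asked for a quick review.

The conclusion does not follow. Sixteen clusters is a standard for soluble proteins, whereas GPCR allosteric pockets can bind potent ligands with only about seven, probably in part because orthosteric and lipid sites draw probes away. She should run FTSite too and restore any interior or cytoplasmic cavity that either program places in its top three. Before dropping the others, she should add up hot spots lying within about 5 Å in one cavity and see whether the total reaches the top three. That pooling rests on isolated examples, and every survivor still needs binding experiments.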